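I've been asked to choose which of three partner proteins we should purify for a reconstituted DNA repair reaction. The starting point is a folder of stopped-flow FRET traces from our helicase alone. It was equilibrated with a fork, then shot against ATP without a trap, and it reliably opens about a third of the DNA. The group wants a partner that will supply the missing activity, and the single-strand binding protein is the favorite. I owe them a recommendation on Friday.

These traces arise as helicase molecules bind, unwind, fall off and try again, starting from whatever state they reached in the syringe. Ours waited on DNA without ATP. That history can cost about half the yield, so I could spend weeks purifying a partner to supply activity the helicase already has. I need a sound baseline first.

The deciding experiment is to run enzyme plus fork against ATP, and enzyme plus ATP and magnesium against fork. Both get five minutes at 37 °C and final concentrations of 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium.

I'll then vary the wait and the ATP, remembering that more ATP can lower activity. Basal kcat × syringe enzyme concentration × time tells me how much is gone before the shot.

I'll fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], using one phase if that suffices, and compare rates and A1 + A2. Any improvement must vanish with an ATPase-dead mutant.

Three follow-ups will help me interpret it. I'll assay size-exclusion fractions separately, since a gain in purified monomer would mean that breaking up oligomers is unlikely to be the whole story. I'll vary the 3′ and 5′ tails, since either could limit yield. Separately, I'll give preformed complexes ATP together with excess single-stranded DNA. If that trap removes most of the product, unwinding depends on rebinding. This test needs preloaded enzyme, so the ATP-first arrangement, whose kinetics include binding, can't substitute.

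The order effect rests on one enzyme and its mechanism is unsettled, so ours may not respond. If the orders match, I'll examine reannealing, inactivation and ATP depletion. If they differ, I'll judge partners against the better baseline, holding the order fixed. Friday's recommendation will give the order, fork and turnover regime beside every yield.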